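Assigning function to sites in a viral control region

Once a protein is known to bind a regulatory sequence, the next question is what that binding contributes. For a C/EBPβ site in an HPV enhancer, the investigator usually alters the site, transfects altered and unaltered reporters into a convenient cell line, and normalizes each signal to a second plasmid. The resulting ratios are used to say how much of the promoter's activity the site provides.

A quick reading would label the site inactive whenever the ratio is near 1, although the cells may simply be unable to use it. Mutations that remove about three quarters of the activity in HeLa can leave it unchanged in C33A. That line is short of the SWI/SNF subunits BRM and BRG1, which might account for the contrast. Not every laboratory sees the same pattern, so verify it as follows.

Before adopting any effect size, test the reporter pair in your intended line and in a responsive one, ideally including primary keratinocytes. Include a mutant of an established activating site, which must lower the signal for the host to count as suitable. Neither a response to excess C/EBPβ nor a working repressive site meets that standard, since C33A can show both.

To claim no effect, set an equivalence margin beforehand and show that the 90% confidence interval lies within it. Then confirm that the mutation abolishes binding in vitro and that the same plasmids differ in responsive cells. If so, describe the site's function as dependent on cell type.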